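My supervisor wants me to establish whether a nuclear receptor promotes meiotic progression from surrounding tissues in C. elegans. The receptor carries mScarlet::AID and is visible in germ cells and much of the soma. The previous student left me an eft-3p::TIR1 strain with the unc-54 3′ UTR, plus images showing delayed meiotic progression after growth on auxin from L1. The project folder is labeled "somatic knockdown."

I should quantify germline mScarlet before assigning a tissue, because eft-3p::TIR1 can destroy targets in germ cells as well. Labs disagree on this, so my strain needs checking. Under the same treatment, I will calculate (test − background)/(reference − background), using untagged driver worms as background and tagged worms without TIR1 as reference. I will then compare germline depletion by sun-1p::TIR1 with intestinal or sheath depletion by ges-1p::TIR1 or lim-7p::TIR1. I can claim outside control only if somatic depletion delays meiosis while germ cells keep their receptor.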